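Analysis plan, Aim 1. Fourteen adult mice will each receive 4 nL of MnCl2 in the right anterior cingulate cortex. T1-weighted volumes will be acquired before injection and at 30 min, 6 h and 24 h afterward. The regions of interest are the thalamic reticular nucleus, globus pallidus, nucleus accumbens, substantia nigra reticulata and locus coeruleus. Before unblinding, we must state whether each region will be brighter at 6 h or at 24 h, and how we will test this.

The natural first attempt is to sort the regions by distance and assign the farthest to 24 h. That can give the wrong direction, because transport is fast and the injection site nearly empties within a day. Change between our delayed scans will reflect continuing supply minus clearance.

1. We will estimate arrival as path length divided by speed. At about 5 mm/h, a figure borrowed from optic nerve, 8 mm takes 1.6 h. This is well before 6 h, so distance will not rank the regions.
2. We will assign directions by source of supply. The locus coeruleus and reticular nucleus, as direct targets, should decline. The pallidus and nigra, downstream of the heavily loaded striatum, should gain. An indirect route alone will not justify predicting a gain. We also expect the ipsilateral accumbens to rise, since striatal tissue can keep accumulating despite direct input.
3. We will locate each injection by its dark core at 30 min, because a millimeter's shift can change the targets, and verify that the site fades by 24 h.
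4. We will align and intensity-normalize all volumes, then place bilateral regions about 0.3 mm wide.
5. We will calculate percent enhancement as 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity. This reference discounts early diffusion.
6. We will compare 6 h with 24 h in each region using a mixed model with animal as a random effect.
7. We will inspect fluid and tissue beside the locus coeruleus for ventricular spillover before attributing its signal to axons.
8. We will report extent, meaning significant voxels divided by all voxels in the structure, separately. Our predictions concern intensity, which can fall while extent holds steady.

The supporting evidence is limited, so these directions are provisional. We will not infer true peak times or synapse counts from two delayed scans.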